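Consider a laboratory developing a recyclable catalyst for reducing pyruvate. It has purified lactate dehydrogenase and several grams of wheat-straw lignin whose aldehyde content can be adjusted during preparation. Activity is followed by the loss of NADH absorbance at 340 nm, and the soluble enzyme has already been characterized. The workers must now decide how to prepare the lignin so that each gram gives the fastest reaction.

Lignin binds protein even when it carries no added reactive groups, so nearly complete uptake says little about how much enzyme remains active. Keeping aldehydes scarce, as one would on agarose, can lower activity many times over. The likely reason is that exposed hydrophobic backbone damages the enzyme more than multipoint attachment does.

Begin, therefore, with a densely modified carrier, near 1.5 mmol of aldehyde per gram. Where supplies permit, bracket this value, holding contact time constant and loading at 5 mg protein per gram. In parallel, offer enzyme to lignin previously reduced with sodium borohydride. Binding to this blank shows noncovalent adsorption.

Wash each solid and rank the candidates by activity per gram. Then calculate two ratios:

Yield = (offered activity − supernatant activity) / offered activity.

Recovered activity = bound specific activity / free specific activity.

High yield and low recovery, together with a strongly binding blank, call for covering the backbone. Leave the aldehyde carrier overnight in polyethyleneimine (10 mg/mL, pH 10), reduce it with borohydride, and wash it. Allow the enzyme one hour to bind ionically in 10 mM phosphate at pH 8. Alternatively, grafted glucosamine oxidized with periodate provides a hydrophilic surface for covalent coupling. A coating may double or triple recovery, whereas adding glycerol, ethanol or detergents during binding is unlikely to help.

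For an ionic preparation, extract a sample first with 3 M sodium chloride and afterward with ethanol, following the protein by electrophoresis. A band released only by ethanol indicates residual hydrophobic contact. Verify that activity lasts through several reaction cycles.

Expect to lose four fifths or more of the specific activity, and accept that some enzymes need another support. The density advice rests on limited evidence and identifies no exact optimum, which is why bracketing is worthwhile. It should not be assumed for hydrophilic carriers or for the many lipases that hydrophobic surfaces activate.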